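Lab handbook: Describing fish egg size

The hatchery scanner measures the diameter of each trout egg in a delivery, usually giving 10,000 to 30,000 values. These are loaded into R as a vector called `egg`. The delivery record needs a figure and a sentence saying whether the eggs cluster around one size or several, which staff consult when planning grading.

Most people start by calling `vioplot(egg)` and counting bulges. One bulge cannot justify recording "unimodal". The default plot can conceal equal groups about 2.5 within-group standard deviations (SD) apart, even in our largest deliveries, probably through oversmoothing.

1. Inspect the raw values, because heavy rounding distorts the next step. With fewer than 50 eggs or few distinct diameters, plot jittered points instead.

2. Run `diptest::dip.test(egg)`. This is the key check because it needs no smoothing. A small p-value is evidence against one mode, regardless of the violin.

3. Draw `DataVisualizations::MDplot` beside `geom_violin` or a finely binned histogram. These can retain valleys that `vioplot` loses. MDplot needs no tuning but can exaggerate modes, so disregard minor ripples.

4. Superimpose a Gaussian with mean `median(egg)` and SD `IQR(egg)/1.349`. Shoulders or a flattened crest can reveal a possible mixture before the dip test responds, although they do not prove one.

5. Compare each feature with the quantiles, the observed range and D'Agostino's skewness test. Smoothed plots can understate skew, invent bumps or extend beyond real limits.

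6. Simulate one-group and two-group samples as large as the delivery, using separations of 2 to 3 SD. Apply the same functions and repeat the test about 100 times per setting. This shows what you could detect. The rough figure above rests on visual judgements of large, equal Gaussian groups in particular software versions, and smaller samples or unequal groups will probably need wider gaps.

7. Record the test result and plotting function so that others can repeat the work. When all checks are negative, enter "no evidence of multimodality" with the detectable separation. Never enter "one population", since equal Gaussian groups under 2 SD apart really do form a single peak.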